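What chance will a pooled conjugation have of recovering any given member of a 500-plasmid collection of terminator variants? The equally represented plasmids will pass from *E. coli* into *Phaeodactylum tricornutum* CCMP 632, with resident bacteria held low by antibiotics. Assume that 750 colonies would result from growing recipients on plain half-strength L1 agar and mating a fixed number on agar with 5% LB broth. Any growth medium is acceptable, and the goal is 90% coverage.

Colonies arise when a small fraction of the recipients acquire a plasmid and grow under selection. With N recipients and a yield of p colonies per cell, the expected count is C = Np. If variants transfer equally well, each colony is a random draw from 500, and the chance of recovering a given variant is approximately 1 − exp(−C/500).

For C = 750, this is 78%. Reaching 90% requires C = 500 × ln(10), or about 1,150 colonies. With N fixed, p must rise by a little over half.

It would be a mistake to regard p as set by the mating step alone. Antibiotic-maintained CCMP 632 grown for four days on agar containing 5% LB has more than twice the p of cells from plain agar. Its harvest also more than doubles, but surplus cells do not enter this calculation.

Using a factor of two for planning gives C = 1,500 and coverage of 1 − exp(−3), or 95%. That leaves some margin, as the exact gain can vary with the plasmid. Grow the recipients for four days on half-strength L1, 1% agar and 5% LB, and retain the LB for mating.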